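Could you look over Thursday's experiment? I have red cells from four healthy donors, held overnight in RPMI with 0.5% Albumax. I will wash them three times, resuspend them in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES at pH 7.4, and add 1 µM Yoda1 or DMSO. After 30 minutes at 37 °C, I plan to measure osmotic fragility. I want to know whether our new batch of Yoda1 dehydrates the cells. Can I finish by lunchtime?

Yes, your 30-minute incubation is suitable. The schedule depends on what surrounds the cells while the drug acts. When they receive 1 µM Yoda1 in RPMI/Albumax, dehydration takes about 6 hours to become detectable, and you would need 6- and 24-hour samples. The likely reason is that RPMI has only 0.42 mM calcium, which would limit potassium loss through the Gardos channel.

Your cells leave that medium before they meet the drug. They are treated in saline with 2 mM calcium, where this dose works within half an hour, so proceed as planned.

1. Wash the cells into your buffer and divide each donor's suspension in two. Pairing matters because baseline fragility differs between people.
2. Add 1 µM Yoda1 to one half and the same volume of DMSO to the other. Incubate both for 30 minutes at 37 °C.
3. Meanwhile, fill wells with 250 µL of saline at graded tonicities, covering the range from no lysis to complete lysis.
4. Add 10 µL of well-mixed suspension to each well, wait 5 minutes and centrifuge.
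5. Transfer the supernatants and read their absorbance at 415 nm. Scale each series between its unlysed and fully lysed readings.
6. Fit a four-parameter sigmoid to each series. Its midpoint, C50, is the tonicity giving half-maximal lysis.
7. For each donor, calculate ΔC50 = C50(Yoda1) − C50(DMSO), and report the four differences with their mean.

Consistently negative values mean that the batch dehydrates cells, since cells with less water tolerate more dilute saline before bursting. If the curves coincide, check the stock, its dilution, the buffer's calcium and the tonicity series. Under your conditions, a missing shift is a reason to troubleshoot that same morning.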